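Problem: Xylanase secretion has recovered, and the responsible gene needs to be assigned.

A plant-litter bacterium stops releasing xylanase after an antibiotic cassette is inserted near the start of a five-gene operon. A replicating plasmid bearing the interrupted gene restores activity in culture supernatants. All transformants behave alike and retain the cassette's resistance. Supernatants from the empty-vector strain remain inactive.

Possible causes: The supplied gene may be sufficient. Alternatively, the plasmid may have recombined at the locus and restarted silenced downstream genes. A single crossover preserves resistance, the empty vector lacks the sequence needed for it, and all transformants can be affected. This mechanism rests on sparse, indirect evidence, so test it directly.

Main check: Keep the cell pellets from the enzyme assay. Compare downstream RNA or protein in wild-type, mutant, empty-vector and rescued cells.

Locus check: In rescued clones, use PCR from outside the cloned region to detect repair, and vector-to-chromosome PCR to detect integration. A successful plasmid prep excludes neither.

Interpretation: Activity without downstream expression shows that the supplied gene suffices. Activity with renewed expression leaves the responsible gene unidentified, though the supplied one may still contribute.

If unresolved: Supply only the downstream genes, or complement an unmarked in-frame deletion from a distant site with minimal sequence overlap. Measure expression again. Normal secretion in an equally polar mutant that retains the candidate's function also supports the candidate.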